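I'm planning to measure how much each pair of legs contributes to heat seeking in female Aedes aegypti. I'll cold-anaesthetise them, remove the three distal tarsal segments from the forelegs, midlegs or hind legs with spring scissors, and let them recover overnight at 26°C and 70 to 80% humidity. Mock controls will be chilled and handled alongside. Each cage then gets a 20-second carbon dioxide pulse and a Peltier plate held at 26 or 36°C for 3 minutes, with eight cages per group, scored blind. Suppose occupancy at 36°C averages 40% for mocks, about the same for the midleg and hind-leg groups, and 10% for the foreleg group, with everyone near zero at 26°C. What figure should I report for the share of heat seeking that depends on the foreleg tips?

Amputation assays are easiest to interpret in an animal standing on the stimulus, since they assume it can still reach the stimulus and stay there. Your mosquitoes must fly, land and grip, so injury could pass for sensory loss. To explain your result, though, it would have to remove three quarters of occupancy, while the same cut on the midlegs or hind legs removes essentially none. General injury is therefore an unlikely explanation, and the mocks cover chilling and handling.

The forelegs could have a special mechanical role in landing, which the 26°C plate cannot reveal because nobody settles there. However, four intact legs remain, and your midleg group shows that losing one weight-bearing pair of tips is well tolerated. I would expect any such effect to be modest, and normal perching on the cage walls would support that.

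Report about 75%, calculated as (40 − 10)/40, with no meaningful correction needed for the 26°C baseline. Describe it as the reduction in heat-seeking occupancy after foreleg tip removal, from 40% to 10%, with no detectable reduction for the other pairs. It measures how much the behaviour depends on those tips in this assay, and leaves room for the antennae to be necessary too.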